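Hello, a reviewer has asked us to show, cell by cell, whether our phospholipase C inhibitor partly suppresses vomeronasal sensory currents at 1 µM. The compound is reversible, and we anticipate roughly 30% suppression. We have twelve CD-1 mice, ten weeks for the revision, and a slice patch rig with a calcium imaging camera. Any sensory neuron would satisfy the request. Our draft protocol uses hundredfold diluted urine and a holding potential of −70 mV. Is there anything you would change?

Yes, I would buy 17β-estradiol 3,17-disulfate (E1050) and stimulate with it at 10 nM. Your urine protocol should produce about 3 pA, leaving you to defend a 1 pA difference against similar noise. A steroid-responsive neuron may produce about 500 pA, so you would be showing the reviewer a drop of around 150 pA.

Put your camera to work finding apical responders, because they can be scarcer than one in a hundred and are seldom much above one in ten. Use the first two mice to check current size and stability with your internal. My estimate leans on sparse data from InsP3 receptor mutant lines and may not transfer to CD-1.

Dilute the steroid daily, keep DMSO constant, and apply it focally for 5 s at −70 mV. From repeated vehicle trials, obtain the recovery interval, rundown and coefficient of variation (CV). Collect n responses per condition, with CV × √(2/n) under 0.07. Give the reviewer each cell's value of 1 − I(drug)/I(control), alongside its washout trace.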